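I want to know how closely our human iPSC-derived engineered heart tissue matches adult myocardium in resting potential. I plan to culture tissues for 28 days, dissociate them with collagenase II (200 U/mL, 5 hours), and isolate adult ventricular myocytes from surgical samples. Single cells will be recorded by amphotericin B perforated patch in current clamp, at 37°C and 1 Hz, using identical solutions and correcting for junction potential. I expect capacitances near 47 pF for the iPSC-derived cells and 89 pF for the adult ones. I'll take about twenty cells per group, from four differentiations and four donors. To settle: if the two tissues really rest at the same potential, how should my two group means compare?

The detail that matters is the difference in cell size, 47 pF against 89 pF. The seal around a patch pipette is a leak that reverses near 0 mV, and its conductance does not shrink with the cell. Perforated patch preserves the cytoplasm but leaves this leak in place. The recorded voltage is approximately the true potential multiplied by Rseal/(Rseal + Rmembrane).

Even with equal channel densities, the iPSC-derived cells will have nearly twice the membrane resistance. As a rough illustration, take a true potential of −80 mV and a 2 GΩ seal. An adult cell of 150 MΩ would read about −74 mV, and a smaller cell of 300 MΩ about −70 mV. If lower inward rectifier density or five hours of digestion raises the smaller cell's resistance to 1 GΩ, it would read about −53 mV. The error can also feed on itself, because the inward rectifier passes less outward current once the cell is sufficiently depolarised.

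Identical solutions and junction potential correction do not remove this bias. Twenty cells per group will only estimate the biased difference more precisely.

So even if the tissues rest at the same potential, I should expect the iPSC-derived mean to be less negative, by anything from several millivolts to a few tens of millivolts, and probably more scattered. That result could not by itself be taken as evidence of immaturity.

To answer the real question, I should impale intact engineered tissues and adult ventricular strips with sharp microelectrodes, in the same solution at 37°C and 1 Hz. Coupling between cells makes the electrode leak far less important there. For any isolated cells, I will record seal and input resistances and check whether the smallest cells and poorest seals give the least negative values, but the tissue comparison will rest on the intact recordings.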